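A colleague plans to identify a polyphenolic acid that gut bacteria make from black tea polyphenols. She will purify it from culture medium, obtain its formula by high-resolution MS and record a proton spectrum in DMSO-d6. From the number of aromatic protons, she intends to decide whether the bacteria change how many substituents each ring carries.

Counting visible aromatic protons is routine, but it treats every unseen proton as a substituent. Salvianolic acid O in DMSO-d6 conceals one aromatic and one oxymethine proton until D2O reveals them as broad singlets. Her metabolite need not behave likewise, but checking is cheap. She should compare her C–H total with the formula's hydrogens minus OH and COOH. If it is low, she should add a few microlitres of D2O to that tube, reacquire identically and recount, including broad peaks. I would approve the plan with this check placed before ring assignment.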